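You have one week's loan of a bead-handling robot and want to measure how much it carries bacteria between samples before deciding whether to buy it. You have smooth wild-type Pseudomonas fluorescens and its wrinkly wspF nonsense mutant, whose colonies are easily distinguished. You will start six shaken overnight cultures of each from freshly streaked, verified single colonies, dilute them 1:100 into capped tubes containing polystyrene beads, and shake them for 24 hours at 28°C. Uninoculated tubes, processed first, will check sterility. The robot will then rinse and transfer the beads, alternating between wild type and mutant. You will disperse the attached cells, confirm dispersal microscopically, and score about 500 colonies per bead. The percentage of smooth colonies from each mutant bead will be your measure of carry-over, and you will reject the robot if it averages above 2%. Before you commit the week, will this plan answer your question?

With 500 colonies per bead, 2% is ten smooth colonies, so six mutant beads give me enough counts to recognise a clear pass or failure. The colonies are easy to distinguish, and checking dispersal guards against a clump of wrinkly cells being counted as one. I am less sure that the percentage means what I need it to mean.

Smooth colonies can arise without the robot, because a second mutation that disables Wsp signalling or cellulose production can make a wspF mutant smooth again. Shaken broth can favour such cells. How far they spread in two rounds of growth is something I cannot calculate from the plan. Experimental data on wspF mutants, though sparse, indicate that one shaken overnight and a day with beads can leave roughly 20–40% of colonies smooth. Relief from costly matrix production is the likely explanation, though it is unconfirmed, and the figure may differ for my allele. Plating a mutant bead that never meets the robot would show my own background.

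Even a fraction of that level would exceed 2% and make me reject a perfectly clean machine. My uninoculated tubes would give no warning, because the smooth cells arise within the mutant cultures. Subtraction is unlikely to rescue the measure either, since a large background could vary between beads by more than the carry-over I want to detect.

The plan will not answer my question as written. I will instead run a sterile bead in sterile medium immediately after each inoculated bead of either strain, then disperse and plate both promptly. The count on the recipient, as a percentage of the count on the bead before it, is what I will hold to the 2% limit.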